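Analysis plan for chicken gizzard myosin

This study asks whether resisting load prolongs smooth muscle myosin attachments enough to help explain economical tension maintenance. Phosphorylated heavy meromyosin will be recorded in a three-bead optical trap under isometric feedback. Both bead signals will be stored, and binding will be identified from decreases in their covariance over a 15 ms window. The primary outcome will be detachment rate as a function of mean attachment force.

Before any filtering or measurement, adjacent detections will be combined if, and only if, they are separated by under 30 ms (twice the window) and motor-bead force does not return to its unbound baseline between them. Feedback recordings can show momentary covariance rises without release, so covariance alone could understate lifetimes, even with peak-to-peak detection. The force requirement protects genuine rapid reattachments.

Because the evidence comes from cardiac myosin, we will first check force overlays for such interruptions and omit combining if there are none. Otherwise, we will report the proportion combined and both fits.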